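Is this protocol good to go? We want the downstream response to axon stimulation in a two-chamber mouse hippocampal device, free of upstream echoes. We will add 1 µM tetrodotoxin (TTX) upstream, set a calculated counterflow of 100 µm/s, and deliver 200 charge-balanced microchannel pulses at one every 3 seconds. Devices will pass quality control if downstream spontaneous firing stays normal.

People often ask about fatigue with so many pulses, but 3 seconds is a workable recovery interval for these cultures.

What catches my eye is that your quality check doesn't use the component most exposed to your inhibitor. A drug that overshoots its compartment hits the nearest susceptible structure first. Things farther away can look perfectly well while the route you need is out of action.

The nearest structures here are the axons over your stimulating electrodes. Expect upstream TTX to leave only about 10% of your evoked responses, probably because some gets to those axons whatever the flow calculation says. Spontaneous downstream firing stays normal, so the devices would pass and you would badly underestimate the response.

Change the silencer before running. Put CPP and CNQX upstream, both at 50 µM, to block NMDA and AMPA/kainate receptors while keeping axons excitable. Hold the downstream surface about 2 mm higher and ignore the first 20 minutes. Then base quality control on spikes 10–300 ms after each pulse: compared with a drug-free baseline, a device should lose its upstream response and keep its downstream one.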